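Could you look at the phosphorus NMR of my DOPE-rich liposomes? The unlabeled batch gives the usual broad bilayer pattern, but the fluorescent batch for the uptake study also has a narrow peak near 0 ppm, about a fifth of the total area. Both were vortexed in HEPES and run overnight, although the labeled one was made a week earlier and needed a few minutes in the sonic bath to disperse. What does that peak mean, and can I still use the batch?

The narrow peak means that about a fifth of the phosphorus is reorienting rapidly in all directions. My best bet is small vesicles from the sonication, since those below roughly 100 nm tumble fast enough to give this signal.

The next possibility is a cubic or other highly curved phase. DOPE is prone to these, and several mol% of dye could encourage them, which might also explain the poor dispersal. In DOPE/DOTAP, about 5 mol% can do so from room temperature upward, and the structures may persist after cooling, so check your loading and whether the bath warmed the sample. Hydrolysis is less likely after a week kept cold at neutral pH. I can't distinguish these from the description alone.

The quickest check is to spin an aliquot at about 20,000 g for 30 minutes and run both fractions. Small vesicles mostly stay in the supernatant, whereas an isotropic signal in the pellet or a floating lipid layer suggests a nonlamellar phase. TLC will reveal lysolipid, and a very sharp line suggests soluble phosphorus compounds.

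If it is just small vesicles, you can use the batch. Extrude it and the control through 100 nm filters and compare them by DLS, because size affects uptake. If it is degraded or nonlamellar, make both batches fresh on the same day, with the same temperature history and without sonication. Should the peak return only with the label, cut the dye to 0.1 to 0.5 mol%, unless you need it for fusion, or use SAXS to identify the phase.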